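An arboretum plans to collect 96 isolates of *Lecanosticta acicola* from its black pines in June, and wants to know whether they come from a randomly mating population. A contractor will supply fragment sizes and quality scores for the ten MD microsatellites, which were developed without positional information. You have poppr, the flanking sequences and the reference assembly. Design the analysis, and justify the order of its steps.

Model answer: The data arrive as ten columns, but nothing in the way they were developed guarantees ten distinct sources. Association is informative only between things that were free to vary apart. If two are parts of one object, they will tend to agree under any hypothesis.

The index r̄d measures association between loci, and its permutation test assumes that mating could reassort them all. Overlapping markers lack that freedom, so they bias the index upward and may make a recombining population appear clonal. Removing duplicate isolates leaves this bias intact.

Positions must therefore come first. Aligning the flanking sequences places MD11 within MD1, and MD6 partly across MD10, so the panel represents eight independent loci at most. One member of each pair is kept, chosen by the contractor's quality scores, then by completeness, then by diversity, together with the other six markers.

Multilocus genotypes are defined next, because isolates that differed only at a discarded marker now count as identical. Once the genotype accumulation curve is seen to level off, the data are clone-corrected. Then `ia` is run with 999 permutations on the full and corrected sets, the corrected one being primary. Last, the analysis is repeated with the alternative member of each pair, which should give the same verdict on random mating.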